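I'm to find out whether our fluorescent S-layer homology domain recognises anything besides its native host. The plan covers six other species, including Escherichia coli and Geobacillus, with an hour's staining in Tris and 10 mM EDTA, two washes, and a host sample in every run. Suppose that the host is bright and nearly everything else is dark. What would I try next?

The usual suspect would be a misfolded probe, but a bright host would dispose of that. What strikes me is that I would never have seen a cell with its surface undisturbed. A step meant to give access can remove the least secure components, and afterwards I can't tell lost from absent. Cell biologists meet this when the regulator YAP1 leaks out of nuclei during isolation while their histone controls remain.

My host, with its ligand anchored to peptidoglycan, would be the histone. Any ligand in lipopolysaccharide or an S-layer would be the YAP1, since EDTA disturbs both. I could end up claiming host specificity that my buffer had created, and more probe or harsher permeabilisation wouldn't bring a lost ligand back.

So I'd try leaving out the EDTA, and I may as well build that in now. This kind of domain can label untreated E. coli and Geobacillus while labelling neither in EDTA. Ligand loss is the probable explanation, though a need for divalent cations is possible.

I'll divide every culture, even those without the recognised wall polysaccharide, and give both portions about 0.16 µM probe for an hour at 37°C, one with 10 mM EDTA and one without. Intact, untreated cells will define the range. Any species seen dark only in EDTA goes down as unresolved until I have its untreated result.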